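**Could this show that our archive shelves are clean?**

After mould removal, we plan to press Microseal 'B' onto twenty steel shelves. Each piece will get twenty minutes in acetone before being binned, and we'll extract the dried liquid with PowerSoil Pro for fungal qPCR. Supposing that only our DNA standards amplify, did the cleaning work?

**Best answer**

You would be discarding the sampler on the assumption that its contents had moved elsewhere. When recovery is unmeasured, losing everything and collecting nothing give the same reading. Your standards join after the acetone step and can't vouch for it, so you might approve shelves that still carry spores.

Extracting the residue of an acetone or ethanol soak can erase the whole signal from spores on this film, and nobody knows why. Beat the film itself, since its adhesive holds together and recovery is roughly that of pipetted spores.

Fold a 3 × 1 cm piece loosely into the bead tube with 800 µL of lysis buffer. Run two sets of three 45-second cycles at 4.5 m/s, icing after each set. Before trusting a negative shelf, confirm that spores dried onto film read about the same as equal aliquots without film.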